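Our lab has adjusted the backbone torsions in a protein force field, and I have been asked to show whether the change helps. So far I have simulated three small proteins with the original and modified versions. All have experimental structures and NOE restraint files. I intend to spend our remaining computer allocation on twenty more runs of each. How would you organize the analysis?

Spend that allocation on more proteins. An adjustment can help one fold and harm another, and extra repeats would only sharpen your estimates for these three. Aim for several dozen diverse monomers without ligands, each run in triplicate under the same conditions and analyzed over the same window. Flag structures refined with your original force field, which they may favor.

Next, treat each triplicate as a single ensemble, as the NMR experiment would. Runs judged alone can violate bounds that they satisfy together. For each restraint, average distance^−p over all three runs and raise the result to −1/p to obtain R. Set p to 3 if your window is around the tumbling time or shorter, and to 6 if it is much longer. Check whether the bounds already contain pseudoatom corrections before adding any. The mean of max(0, R − bound) over all restraints gives one score per protein and version. Look at individual runs for signs of instability.

Before testing anything, read through the largest violations. A single misassigned residue could account for your apparent improvement. Where the evidence supports a correction, make it for both versions and publish corrected and uncorrected scores.

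Your torsions may improve one property at another's expense, so also calculate deviations in J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD. Leave the structural measures unpooled.

For each metric, build a mixed-effects model in which version is fixed, while protein and nested replicate are random. Pooled scores need no replicate term. Power-transform the metric if residuals are non-Gaussian. Fit by maximum likelihood with and without version, apply a likelihood-ratio test, and control the false discovery rate across your comparisons.

Finish by withholding each protein, then each replicate, to see whether the conclusion holds. Give effect sizes and trade-offs, because your version may differ from the original without being better overall.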